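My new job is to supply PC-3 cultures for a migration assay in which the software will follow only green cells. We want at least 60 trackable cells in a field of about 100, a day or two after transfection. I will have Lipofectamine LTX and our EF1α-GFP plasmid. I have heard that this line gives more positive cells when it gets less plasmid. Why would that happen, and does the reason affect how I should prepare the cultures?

Most people would start with the standard 1 µg per well. That would give me about 40 trackable cells per field, which is too few. A tenth of the DNA with the same lipid should give me about 70.

The likely reason is that the cells sense less DNA. Cytosolic DNA triggers innate defences, and the smaller dose lowers transcripts of one interferon roughly fivefold. Most antiviral genes stay induced, though, so I shouldn't describe the response as switched off. Nor can I call the cause settled, because I would also be raising the lipid-to-DNA ratio tenfold, and that could improve delivery by itself.

Do I need to know which it is? I don't, provided I hold the lipid steady, since that covers both possibilities. Shrinking the whole mixture would give up the higher ratio. Padding it with empty vector would bring back both the old load and the old ratio, and might lose me the extra cells.

I'll seed 50,000 cells per well in a 24-well plate and use 0.1 µg plasmid, 2.75 µL lipid and no carrier.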